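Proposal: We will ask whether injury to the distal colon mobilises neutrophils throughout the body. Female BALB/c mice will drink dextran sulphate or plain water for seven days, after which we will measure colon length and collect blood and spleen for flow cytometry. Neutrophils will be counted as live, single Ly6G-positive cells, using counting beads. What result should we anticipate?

Review: A lone marker defines the cells here, which always prompts me to ask what else could carry it. Counts become inflated when a sample includes a lineage that was overlooked when the marker was validated. Colitis work offers a real example, since distal colonocytes express Ly6G even in health, and counting neutrophils in that tissue requires another marker and exclusion of epithelium.

In this proposal, however, the colon only meets a ruler. The stained cells come from blood and spleen, where Ly6G is a well-established neutrophil marker.

Expect a distinct positive population in controls, and probably a larger one after injury. An increase can be read as an increase in neutrophils. Proceed with the gate as written, reporting cells per microlitre of blood and per spleen.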